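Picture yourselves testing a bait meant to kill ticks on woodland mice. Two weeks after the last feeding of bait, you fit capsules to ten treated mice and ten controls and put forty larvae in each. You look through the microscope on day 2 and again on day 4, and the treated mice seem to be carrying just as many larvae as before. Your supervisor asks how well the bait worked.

Who wants to say one hundred percent? Think about a parking lot with twenty cars at noon and twenty at five. Did nobody leave? In your capsule, dead larvae stay parked, latecomers replace departures, and many feeders are hidden from view altogether. Subtracting the counts tends to flatter the bait. All you can tell your supervisor is that there was no net detachment and that completed feeding was not measured.

To measure it, you watch the exit. Put each mouse in its own wire cage above water. From infestation through day 4, search that water twice a day, and carry on if live larvae are still feeding. Count the replete larvae, the fully fed ones. Every control should give you some.

Now take the control mean, subtract the treated mean, divide by the control mean, and multiply by a hundred. That is efficacy. About eight weeks later, do it again with the nymphs that emerge.

Finally, ask which mice the survivors came from, and measure plasma drug in every treated animal. A single reluctant eater can account for them all.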